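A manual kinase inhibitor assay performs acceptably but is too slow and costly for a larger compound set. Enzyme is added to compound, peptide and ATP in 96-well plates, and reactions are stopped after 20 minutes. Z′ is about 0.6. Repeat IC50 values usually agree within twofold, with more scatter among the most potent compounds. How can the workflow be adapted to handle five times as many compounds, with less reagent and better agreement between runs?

Move to 384-well plates, screen at one concentration, and reserve full curves for hits.

1. Reduce reactions to 10 µL, using a dispenser or electronic multichannel pipette. A homogeneous readout such as TR-FRET or ADP-Glo avoids washing.
2. Prepare compound plates in batches, diluting in DMSO and keeping final DMSO constant at 1% or less. Use acoustic dispensing if available.
3. Preincubate enzyme with compound for 30 minutes, then start with ATP and peptide. Potent inhibitors often bind slowly, so starting with enzyme can make their IC50 values sensitive to timing.
4. Use the least enzyme that gives a good signal, with ATP near Km and conversion below about 10 to 20%. Start and stop wells in the same order and at the same pace.
5. Screen at 1 or 10 µM, then run ten-point, threefold curves in duplicate. If most compounds are active analogues, go straight to single-replicate curves.
6. Include 16 wells each of high and low controls, plus a reference inhibitor, and seal plates against evaporation.

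Before switching, test about 20 known compounds on three days, aiming for Z′ above 0.5 and tighter repeats. For the most potent, also double the preincubation and halve the enzyme separately. A shift with time calls for longer preincubation. A shift with enzyme indicates tight binding, which needs less enzyme or a Morrison fit.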